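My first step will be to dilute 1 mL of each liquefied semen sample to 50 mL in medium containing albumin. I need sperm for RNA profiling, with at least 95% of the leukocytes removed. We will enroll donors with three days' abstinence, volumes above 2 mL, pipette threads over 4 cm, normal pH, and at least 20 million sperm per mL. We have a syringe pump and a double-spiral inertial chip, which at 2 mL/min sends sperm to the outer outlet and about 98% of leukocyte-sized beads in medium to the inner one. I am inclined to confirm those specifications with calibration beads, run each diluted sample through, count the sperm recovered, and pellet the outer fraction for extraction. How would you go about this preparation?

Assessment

A thread over 4 cm is at least twice the usual limit for liquefied semen, so these donors will supply unusually viscoelastic samples. Does fiftyfold dilution make them behave like medium? If the starting viscosity is ten to twenty times that of water, simple proportion leaves it 20 to 40% higher. That alone should shift focusing only modestly.

Could the cells crowd each other? Even 100 million sperm per mL becomes two million, and at roughly 30 femtoliters each they occupy under 0.01% of the volume, so crowding is negligible. The run takes 25 minutes, which should also be harmless to RNA inside intact sperm.

What about the elasticity that makes those threads? Dilution reduces the number of long molecules and gel fragments, but those remaining can still stretch. For a typical channel, perhaps 500 by 100 micrometers, 2 mL/min means about 0.7 meters per second and shear rates above 10,000 per second. Anything taking longer than a tenth of a millisecond to relax will therefore stay stretched, and large mucus-like polymers can take milliseconds. The resulting elastic force pushes cells away from the walls, competing with the delicate balance that holds leukocytes near the inner one. They could then drift into the sperm outlet.

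Is there room for that? Going from 98% to 95% removal takes only three more stray cells per hundred. Each leukocyte carries around a hundred times the RNA of a sperm, so those strays matter. Beads in clean medium would miss the problem, and sperm recovery could look excellent throughout.

I think residual elasticity is a substantial risk, although I cannot say how many samples would fail. I would pellet each diluted sample, discard the seminal plasma, and resuspend in fresh medium before running the chip. I would then count CD45-stained leukocytes in the input and outer fraction, using concentrated aliquots, and extract only once 95% removal is confirmed for that sample.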